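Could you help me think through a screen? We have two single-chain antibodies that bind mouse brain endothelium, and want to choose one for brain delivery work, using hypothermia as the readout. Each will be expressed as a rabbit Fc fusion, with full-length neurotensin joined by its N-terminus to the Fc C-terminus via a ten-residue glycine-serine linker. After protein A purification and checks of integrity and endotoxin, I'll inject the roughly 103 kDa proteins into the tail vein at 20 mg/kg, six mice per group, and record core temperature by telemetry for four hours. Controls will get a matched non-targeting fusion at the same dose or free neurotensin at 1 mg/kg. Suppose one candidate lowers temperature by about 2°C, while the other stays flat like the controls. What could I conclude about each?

Neurotensin lowers temperature through receptors in the brain, which circulating peptide reaches poorly. Your fusion dose carries about 0.4 μmol/kg of neurotensin, assuming two peptides per dimer, against about 0.6 μmol/kg of free peptide. The free peptide disappears within minutes, so the non-targeting fusion is the more informative control. Its flat trace argues against prolonged peripheral exposure or ordinary antibody leakage explaining a 2°C drop.

Tethering could weaken receptor activation and hide delivery. However, neurotensin binds through its last six residues and free C-terminus, which your design leaves exposed beyond a flexible linker. The responding candidate also indicates that this format retains enough activity. To explain the difference, the other would need a selective loss of potency despite having the same Fc, linker and peptide. That is unlikely, although a quick NTSR1 cell assay on all three fusions would cover it, including any peptide clipping too small to see on a gel.

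The readout also has a threshold and samples particular brain regions. An antibody could enter slowly, or accumulate away from thermoregulatory circuits, without cooling the mouse. At 20 mg/kg over four hours, efficient and widespread transport should show up, so this limits what you can say about the negative without undermining your choice.

I would conclude that the cooling candidate very likely delivers active neurotensin across the blood-brain barrier, and I would take it forward. The flat candidate did not deliver enough to the relevant receptors under these conditions. It may stay on the endothelium, be degraded within it or clear quickly from blood, but you haven't shown that its uptake is zero. Nor does 2°C translate into a percentage of dose delivered, so the next step for the winner is to measure parenchymal uptake in perfused brains, distinguishing it from vessel-bound antibody.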